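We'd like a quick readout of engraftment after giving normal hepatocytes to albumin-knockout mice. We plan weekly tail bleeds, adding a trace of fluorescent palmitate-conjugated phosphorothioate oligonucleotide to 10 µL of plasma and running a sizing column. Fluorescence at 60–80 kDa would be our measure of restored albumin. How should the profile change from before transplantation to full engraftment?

Possibly very little. I say so because your readout lets a location stand for a molecule, and anything else arriving there will be counted as the molecule you wanted. People seeking the hormone auxin in Trichoderma fungi meet this when another metabolite runs to the same height on their plates, betrayed by its colour.

Your fluorescence offers no such clue to the protein beneath it. Other binders could make an untreated mouse look engrafted and obscure a real gain.

Don't expect the baseline signal to sit on lipoproteins. The one conjugate I can speak for stays mainly at 60–80 kDa in knockout plasma, perhaps on histidine-rich glycoprotein, which is albumin-sized and grips the oligonucleotide itself. Carriers compete according to concentration divided by Kd, so 1 µM of a low-nanomolar binder outweighs 10 µM HDL at about 300 nM. Rank your candidates that way, including backbone binders, and profile untreated knockout plasma first. Since that peak can't establish albumin's presence, follow engraftment with an albumin-specific immunoassay.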